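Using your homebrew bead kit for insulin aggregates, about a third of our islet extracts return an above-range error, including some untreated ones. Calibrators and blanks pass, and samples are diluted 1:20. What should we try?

Try a much higher dilution first, since islet extracts are so rich in insulin that 1:20 can easily saturate the assay. Run two failing extracts and one passing extract at 1:200, 1:2,000 and 1:20,000, alongside extraction buffer alone and fresh insulin at matching concentrations.

The likely causes, in order, are:

1. There is simply too much analyte. If dilution-corrected results agree within about 20%, adopt that range, using finer steps if needed, and normalise to total insulin.
2. Native insulin is contributing. If fresh insulin reads positive, dimers or zinc hexamers may be bridging the antibodies. Dilute further and try 1 to 2 mM EDTA, checking that the calibrators tolerate it. If that fails, a detector against an epitope exposed only in misfolded insulin may help. Check that it separates untreated from aggregate-containing extracts, since signal on purified aggregates alone can mislead.
3. Preparation is creating aggregates. Insulin precipitates around pH 5 to 6, so check that any acid extracts reach neutral pH after dilution, and strengthen the buffer if not. Taking fresh insulin through the extraction will reveal this.
4. Debris or solvent is clumping the beads. Look for low bead counts or a high buffer control, and compare before and after five minutes at 10,000 g, which can also remove large aggregates.

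If errors persist at 1:20,000, inspect the raw readings and try beads carrying an irrelevant antibody. Recheck a few passing extracts too, because a hook effect can make very high samples appear in range.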